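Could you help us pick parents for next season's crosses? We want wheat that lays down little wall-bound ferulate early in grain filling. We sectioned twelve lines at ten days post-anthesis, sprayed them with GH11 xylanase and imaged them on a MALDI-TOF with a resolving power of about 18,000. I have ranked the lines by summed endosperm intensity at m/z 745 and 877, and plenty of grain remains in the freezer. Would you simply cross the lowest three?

I would hold the crosses, because you may have ranked your lines by acetylation. Arabinoxylan this young is heavily acetylated, and xylanase releases abundant acetylated oligomers at 743 and 875. Their M+2 isotopes, roughly 10% of each parent, can swamp the faint feruloylated ions. Separating them takes a resolving power near 70,000. The remedy is to repeat the digestion with acetylxylan esterase included.

1. Obtain the esterase, for example one from family CE6, and verify that it leaves a feruloylated standard intact. Do not substitute alkali, which strips ferulate too.
2. Desalt both enzymes into water. Spray them finely together, starting at 5 U/mL xylanase and 0.3 µL/mm², and incubate for three hours at 40 °C in saturated humidity.
3. Increase the esterase on spare sections until no ladders spaced by 42 Da remain, then use that dose for all twelve lines. This step matters most, since leftover acetyl signal will be scored as ferulate.
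4. Treat a neighboring section from each grain with xylanase only, to see where acetylation lies. Leave out lichenase unless you also want β-glucan.
5. Spray the same amount of xyloglucan heptasaccharide on every section as an internal standard, since tissues differ in signal yield. Follow with DHB and equimolar dimethylaniline for an even matrix.
6. Confirm that 743 and 875 have vanished while 745 and 877 survive. Where a parent lingers, subtract its predicted M+2 contribution from the target and regard small remainders as uncertain.
7. Divide feruloylated by nonferuloylated signal for each line. This is a relative index, because the two classes ionize differently.

Choose your parents from that new ranking. Little is known about how acetylation varies among cultivars, so inspect the paired sections for every line before committing to it.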